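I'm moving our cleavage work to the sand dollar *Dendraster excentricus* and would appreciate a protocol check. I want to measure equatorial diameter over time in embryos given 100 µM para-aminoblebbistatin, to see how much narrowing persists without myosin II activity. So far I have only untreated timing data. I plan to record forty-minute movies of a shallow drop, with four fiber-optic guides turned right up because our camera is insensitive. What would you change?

Replace the continuous movie with snapshots from a culture kept dark. In the sea urchin *S. purpuratus*, lighting like yours can end a 100 µM block in 5–7 minutes with no solution change, even though the compound is regarded as photostable. Furrowing resumes promptly and can run to completion. If sand dollars respond similarly, you would be counting myosin-driven narrowing as independent of myosin.

I would work in this order.

1. Vortex calcium-free seawater rapidly while adding stock to 100 µM. Treat that as a starting dose for your species.
2. Set the treatment time from your own records. Purple urchins at 10–15°C go in about an hour before cleavage, and faster embryos need an adjusted schedule.
3. Put the treated culture in a lightproof container away from the microscope, and watch solvent-treated siblings for staging.
4. Build the diameter curve from successive 200–300 µL samples. Take a quick, dim, low-magnification brightfield image of each and then dispose of it. Blocked urchins still elongate or narrow slightly and become binucleate, so those signs alone would not mean the dose failed.
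5. When controls have cleaved, image a small arrested sample, give it 5–7 minutes under your four guides, and image it again. Note separately how many embryos furrow and how many divide.
6. Run a covered treated drop alongside at the same temperature. Use a temperature probe, since shallow drops warm easily.
7. Repeat with several durations to find both a harmless viewing time and a dependable release time.
8. For staining, fix unviewed embryos under dim light. Look for broad bands of myosin clusters, as opposed to concentrated actin and myosin in released furrows.

Please don't skip the lamp test. Release is supported only qualitatively in that one urchin, the wavelengths and intensity needed are unknown, and heat could contribute to what looks like drug inactivation.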